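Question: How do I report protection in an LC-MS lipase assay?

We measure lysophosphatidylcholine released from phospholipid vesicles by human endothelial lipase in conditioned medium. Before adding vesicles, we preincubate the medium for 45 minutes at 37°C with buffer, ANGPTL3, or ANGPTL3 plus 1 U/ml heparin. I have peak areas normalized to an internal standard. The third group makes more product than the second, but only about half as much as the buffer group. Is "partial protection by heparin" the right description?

Best answer: You cannot tell until you have enzyme incubated for those same 45 minutes with heparin alone. At your dose and temperature, heparin can cut the soluble enzyme's half-life from roughly 25 minutes to roughly 15, while also blocking ANGPTL3. The surviving fraction is exp(−ln(2) × t / half-life), so even completely protected enzyme could end up with half the activity of your buffer group. An internal standard corrects for extraction and ionization, but it cannot account for enzyme lost before the vesicles went in.

I would repeat the experiment this way.

1. Work out how much heparin, if any, comes from harvesting, and make that carryover equal in all tubes.
2. Split one cold enzyme pool into buffer, ANGPTL3, heparin, and heparin plus ANGPTL3 groups. Adding the heparin-only group is the change that matters most.
3. Move them to 37°C, and withdraw aliquots onto ice at 0, 5, 10, 20, 30, 45 and 60 minutes.
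4. Assay at room temperature, where decay is much slower. Quench at several reaction times and take the linear rate of product formation, subtracting the rate for medium without the enzyme.
5. Plot ln(rate) against preincubation time, omitting values near background. The half-life is ln(2) divided by the magnitude of the slope. If the plot bends, interpolate the time at which half the activity remains.
6. At each time, calculate inhibition in heparin as 1 − (rate with both additions / rate with heparin only). Compare it with 1 − (rate with ANGPTL3 only / rate with buffer).
7. Spike heparin into a buffer aliquot just before the assay. An immediate drop suggests interference with the reaction or detection, whereas a gap that requires preincubation indicates inactivation.

With complete protection, both heparin curves should coincide and fall faster than the buffer curve. The half-lives I gave rest on limited evidence with a fluorescent substrate, so use your own values in the report.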